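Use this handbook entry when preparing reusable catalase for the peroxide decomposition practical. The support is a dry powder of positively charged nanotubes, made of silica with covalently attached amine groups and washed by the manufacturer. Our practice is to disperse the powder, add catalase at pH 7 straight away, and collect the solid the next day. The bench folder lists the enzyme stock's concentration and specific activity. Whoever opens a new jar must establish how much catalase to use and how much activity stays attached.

Load the new jar directly, as usual. Extra preparation is needed with some self-assembling peptide tubes, whose free monomers can inhibit an enzyme that binds the finished tubes harmlessly. Those supports should be grown and separated from leftover monomer before loading. These tubes are washed silica and contain no assembling peptide, so a growth period and a monomer-removal spin would serve no purpose.

1. Disperse a weighed amount of powder in dilute pH 7 buffer. Breaking up clumps exposes the surface, and low salt favors attraction between the support and negatively charged catalase.

2. Divide the suspension equally and add a range of enzyme amounts. Holding the support constant reveals where extra catalase stops being useful.

3. Prepare matching enzyme-only samples and a support-only blank. The former account for activity lost on standing, and the latter corrects for any peroxide breakdown by the solid.

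4. Mix gently overnight at 4 °C. This keeps the particles suspended without foaming, which can damage protein.

5. Centrifuge at the supplier's recommended speed, rinse, and resuspend in a known volume. Save all the liquids, because their protein content and activity show how much enzyme failed to attach.

6. Assay every fraction at the same peroxide concentration and temperature. Use initial rates and keep the solid suspended, since substrate depletion and settling both lower the reading.

7. Divide the solid's total blank-corrected activity by that of its enzyme-only partner to obtain recovery. Also divide it by the support mass, so that students can be given portions of equal activity.

8. Rinse once more in the class buffer and repeat the assay. Activity appearing in this rinse warns that catalase will leach during reuse.

9. Write on the jar the smallest dose that gives a convenient, steady classroom rate. This saves enzyme and spares the next person the titration.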